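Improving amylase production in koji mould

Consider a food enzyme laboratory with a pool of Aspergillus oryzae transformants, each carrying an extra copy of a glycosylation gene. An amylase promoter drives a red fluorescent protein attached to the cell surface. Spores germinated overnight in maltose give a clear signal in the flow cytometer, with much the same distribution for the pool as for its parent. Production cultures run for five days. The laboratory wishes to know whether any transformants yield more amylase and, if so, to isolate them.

The telling detail is that glycosylation genes are being judged in cells only hours old. Germlings can reveal changes in transcription, but glycosylation probably constrains output only under a heavy secretory load. Superior clones may therefore look parental until they have grown into mycelium too large to sort.

The solution is to induce for days and then release protoplasts. Although digestion removes the wall, a surface reporter can leave enough fluorescence for selection. The following conditions come from Trichoderma reesei and need checking in koji mould.

First, follow amylase secretion over time to locate its strong rise. Grow fresh spores of pool and parent in minimal medium with 2% glucose for 24 hours at 28 °C. Transfer one-tenth volume to inducing medium, here containing maltose, and shake at 160 rpm until that rise, provisionally 72 hours.

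Next, digest the harvested hyphae at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase, adjusting the mixture if few protoplasts emerge. Filter the suspension, maintain about 1 M sorbitol, and verify that fluorescence persists.

At low sorting pressure, look for a tail extending beyond the parent. Continued overlap warrants a later harvest before the pool is rejected. Place the brightest protoplasts individually in minimal medium with 2% glucose and 1 M sorbitol, allowing three wells for each survivor required. Shake gently for 96 hours at 28 °C, then move 10 µL to potato dextrose agar for sporulation.

Finally, measure flask amylase activity per unit of mycelial protein around day five. The reference must be marker-matched, since an auxotrophic parent can exaggerate gains.

Support for the method is narrow. The effect of timing has not been separated from those of inducer and cell form, and the location of the remaining fluorescence is unknown. Flask assays are thus essential, and including randomly chosen transformants shows whether sorting enriched anything.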